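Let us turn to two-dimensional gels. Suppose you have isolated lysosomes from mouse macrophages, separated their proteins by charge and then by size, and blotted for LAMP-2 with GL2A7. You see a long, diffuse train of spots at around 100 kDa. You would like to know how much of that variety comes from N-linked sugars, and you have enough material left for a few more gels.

Most people would add PNGase F, use the same antibody, and wait for the train to condense near 40-50 kDa. With GL2A7, you should expect an empty membrane. The protein can be there and go unrecognized, perhaps because the epitope needs a sugar, or because the enzyme turns glycosylated asparagine into aspartate. Adding a second dimension does nothing to restore binding.

So begin by finding an antibody that demonstrably detects deglycosylated LAMP-2. Try one directed at the sugar-free cytoplasmic tail, and make sure it suits your isoform.

Now, the evidence on GL2A7 is slim, and labs have had differing results, so test it on an ordinary minigel first. Load a digest beside a mock that went through everything except the enzyme. Probe replicate strips with GL2A7, your tail antibody, and C54H11 for LAMP-1. If GL2A7 sees only the mock while the other two show strong, shifted bands, you have confirmed that it lost recognition. Then run both two-dimensional blots with the tail antibody and compare their patterns.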